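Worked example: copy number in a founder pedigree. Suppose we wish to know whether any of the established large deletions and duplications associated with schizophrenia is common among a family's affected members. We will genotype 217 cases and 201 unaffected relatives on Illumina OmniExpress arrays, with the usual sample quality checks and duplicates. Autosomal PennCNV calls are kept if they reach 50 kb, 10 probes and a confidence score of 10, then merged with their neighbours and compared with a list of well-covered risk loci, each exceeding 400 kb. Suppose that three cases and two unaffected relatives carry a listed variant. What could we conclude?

Let's start with the counts: 3 of 217 cases is about 1.4%, and 2 of 201 relatives is about 1.0%. Could our processing have hidden a common variant?

First, we follow the DNA. Extraction residues, degradation and the array's amplification step can add noise or GC-related intensity waves, while cell culture, if used, can introduce real copy changes. But quality checks remove badly affected samples, and none of these should selectively erase a large inherited variant across many people.

Next, we filter before merging, so a fragmented call could lose its smaller pieces. However, a well-covered locus above 400 kb typically spans dozens of probes or more, comfortably clearing our thresholds. For even 10% of cases to be carriers, we would have to miss roughly 19 of 22. That is implausible, even for duplications, which give weaker signals.

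So we can conclude that none of the listed variants is common among this family's affected members, and together they can account for only a small fraction of its cases. Five carriers, related to one another, cannot establish or refute an association, and unaffected carriers fit the known incomplete penetrance. The variants may still matter to those three patients, and smaller, unlisted or X-linked variants remain open questions.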